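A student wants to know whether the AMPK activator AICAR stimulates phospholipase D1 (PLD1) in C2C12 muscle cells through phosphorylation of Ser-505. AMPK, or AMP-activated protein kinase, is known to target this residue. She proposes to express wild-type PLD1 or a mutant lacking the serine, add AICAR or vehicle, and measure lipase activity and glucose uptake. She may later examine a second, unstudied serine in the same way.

Question 1. Which substitution should she make at Ser-505, and why?

She should make S505Q. Alanine is the standard way to block phosphorylation, but at this position it appears to abolish basal lipase activity, a finding that so far has only anecdotal backing. An inactive mutant would fail to respond to AICAR whether or not phosphorylation drives activation. Glutamine also blocks AMPK phosphorylation, yet keeps basal lipase activity near wild type. In C2C12 cells, S505Q supports normal basal glucose uptake while losing most of the increase caused by glucose deprivation.

Question 2. What must she measure before interpreting a lost response?

Above all, she must measure basal activity. She first sequences the whole construct. She then assays unstimulated cells carrying mutant, wild type or empty vector, and blots for PLD1. At matched expression, she calculates (mutant activity − vector activity) ÷ (wild-type activity − vector activity). A value near one means basal activity is preserved, whereas a value near zero makes a lost response uninformative. Including S505A lets her check its suspected defect directly. Next, she confirms that AICAR increases Ser-505 phosphorylation in wild type but not in the mutant. Finally, she compares the lipase and uptake responses. If wild type responds and S505Q keeps its baseline but loses the increase, the effect depends on Ser-505.

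Question 3. Should she also use glutamine at the second serine?

She should start with alanine, which is still the default. Even at Ser-558, in the same loop, alanine leaves PLD1 active and responsive, and glutamine has not been shown to preserve activity at other sites. She should run the same baseline comparison. If independent, fully sequenced alanine clones are inactive despite normal expression, she should assay glutamine alongside them. Whichever substitution she keeps must block phosphorylation before she tests the stimulus. She should keep alanine if it matches wild type, and switch only if alanine fails and glutamine preserves basal activity.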